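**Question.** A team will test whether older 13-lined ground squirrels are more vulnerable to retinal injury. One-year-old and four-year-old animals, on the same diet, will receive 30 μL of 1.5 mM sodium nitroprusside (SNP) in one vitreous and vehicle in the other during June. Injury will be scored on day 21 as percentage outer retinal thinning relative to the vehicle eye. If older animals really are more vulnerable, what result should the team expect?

**Model answer.** Each score is normalized to another part of the same exposed subject. Such a score measures asymmetry, which equals injury only if the reference is spared. Where the reference suffers too, the score falls, and groups whose references suffer unequally can even change rank.

The reference here is the vehicle eye, which can also degenerate after this dose of SNP in ground squirrels. Neither the mechanism nor its dependence on age is known, so the older group could score higher, the same or lower. Imagine that young animals lose 30% in the SNP eye and nothing opposite, while old animals lose 50% and 40%. With equal baselines, the young score 30%, but the old score 1 − 0.5/0.6, about 17%. Age would appear protective.

Between-eye scores can thus understate or erase SNP damage, and the team should replace them. Within each age group, it should randomize some animals to vehicle in both eyes. All eyes need volume scans before injection and at follow-up, read masked at several registered locations. Loss is 1 − follow-up/baseline thickness. The drug effect at each age is mean loss in SNP eyes minus mean loss in controls of that age, with the animal as the unit, and these effects are what should be compared. Fellow eyes should get the same analysis, with a count of those affected at each age.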